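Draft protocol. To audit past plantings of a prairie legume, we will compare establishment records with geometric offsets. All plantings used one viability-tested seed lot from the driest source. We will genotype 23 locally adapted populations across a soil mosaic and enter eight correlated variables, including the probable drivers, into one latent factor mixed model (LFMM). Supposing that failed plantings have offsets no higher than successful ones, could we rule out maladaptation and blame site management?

Comments. Poor seed would be most readers' first thought, but the common, tested lot answers that. The inference also depends on an index whose weights come from a small sample of interdependent predictors. Such weights are poorly determined when estimated together, and a noisy index can show little relation to an outcome even when the thing it represents matters greatly.

In this audit, 23 populations must yield eight coefficients per SNP. The resulting error probably raises offsets at some well-matched sites, blurring the contrast between successes and failures. Managers could then be blamed for unsuitable seed.

With the drivers likely included, separate fits can order sites better despite counting shared effects repeatedly. This remains unconfirmed on real data, so even a second null result would not prove mismanagement. Please revise as follows.

1. Standardize the eight variables, and apply the same scaling to the planting sites.
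2. Choose the number of latent factors from a genetic principal component analysis, and retain all L SNPs passing quality and frequency filters.
3. Fit one LFMM for each variable, and bind the effect sizes into an L by 8 matrix, B.
4. Calculate dᵀBᵀBd/L for each planting's vector d of differences from the source, keeping the off-diagonal terms.
5. Compare these offsets with the establishment records, repeating the separate fits with each population left out before interpreting the relationship.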